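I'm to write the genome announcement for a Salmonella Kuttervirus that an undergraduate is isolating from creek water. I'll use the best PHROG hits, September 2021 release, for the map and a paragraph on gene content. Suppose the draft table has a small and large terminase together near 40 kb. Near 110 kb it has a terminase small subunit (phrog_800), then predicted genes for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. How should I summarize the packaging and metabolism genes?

Tables like this are made by giving each protein the name of the family it most resembles. The score measures that resemblance, so a mistaken family name comes through looking as convincing as a correct one. Published relatives annotated the same way would simply repeat it.

I expect one small terminase, and the gene beside the large subunit fills that role. The one near 110 kb is probably mislabelled. Kuttervirus phrog_800 matches deoxynucleoside kinases of known structure, which fits the three genes after it.

To document this for our isolate, I'll build the protein's profile with HHblits against UniRef30 and search pdb70, even though it already has a name. I'll take the first hit above 80% probability with an E-value below 1e-3 and look at whether it covers most of the protein. The activity hasn't been shown experimentally, so the substrate stays provisional.

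With that match in hand, I'll describe one terminase pair and list phrog_800 with the metabolism genes as "putative deoxynucleoside kinase". Its note will give the original label, the release and the evidence.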